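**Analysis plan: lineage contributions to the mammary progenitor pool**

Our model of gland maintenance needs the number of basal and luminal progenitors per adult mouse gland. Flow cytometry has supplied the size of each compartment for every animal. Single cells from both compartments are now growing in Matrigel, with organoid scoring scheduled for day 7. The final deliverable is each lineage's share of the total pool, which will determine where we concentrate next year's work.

The natural first calculation multiplies compartment size by the percentage of wells showing an organoid. That would inflate the basal share, since luminal progenitors make smaller clones and around half may go unseen. The model would inherit the error however many mice we used.

We will therefore obtain frequencies from secondary colonies.

1. After visual scoring, every well, whether or not it shows growth, will be dissociated and replated individually on feeders. Small and invisible clones will be plated in full.
2. Wells yielding epithelial colonies after 6–7 days will count as positive, and frequency will equal positive wells over assayed wells.
3. For each mouse, we will multiply frequency by compartment size, then divide each lineage's number by the sum to obtain its share.
4. Clone output, meaning colonies divided by the fraction plated, will enter the model as a separate distribution.

Culture may awaken latent potential, so these totals describe cells able to yield colony-forming cells after culture. We will also run colony assays on freshly sorted cells to estimate pre-existing activity.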